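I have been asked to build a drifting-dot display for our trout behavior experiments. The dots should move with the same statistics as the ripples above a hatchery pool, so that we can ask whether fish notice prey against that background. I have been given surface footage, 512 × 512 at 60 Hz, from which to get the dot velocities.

Any false tracking jumps would become darting dots in my display. Kanade-Lucas-Tomasi tracking can produce them on water even with its default window, apparently by mistaking one ripple for another. I'll therefore resist going smaller and use 129 × 129 pixels to cover many ripples, with one pyramid level to discourage faraway matches. I'll also permit 8 pixels of forward-backward error, since strict screening could discard most paths. These are lightly tested starting values, so I need to inspect overlaid tracks and velocity spikes before animating anything.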